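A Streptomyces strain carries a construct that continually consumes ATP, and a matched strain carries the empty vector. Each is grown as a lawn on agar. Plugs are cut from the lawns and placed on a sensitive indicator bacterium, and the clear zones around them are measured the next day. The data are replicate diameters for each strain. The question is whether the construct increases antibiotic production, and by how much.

Begin with what makes a lawn produce. Antibiotic synthesis often follows starvation, which the construct is meant to imitate. But a plate holds a fixed food supply, so a hundred times more spores leaves each with a hundredth as much. Crowding can therefore switch on the control too, probably by starving it early. By 10⁵ spores per plate, the two strains may give matching zones.

Next consider the readout. Diameter follows roughly d = a + b·log₁₀(C), where C is concentration. Subtracting the control's equation from the engineered strain's gives Δd = b·log₁₀(ratio), so the ratio is about 10^(Δd/b). Doubling production adds only 0.3b to the diameter. Crowding narrows the difference, and the logarithm compresses what remains.

It follows that the control's production must be kept low.

1. Fix the food supply at 20 mL of R2YE per 9 cm dish. Omit added phosphate, which can repress both strains.
2. Spread 100 µL of 10⁴ viable spores per mL, giving 10³ per plate. This count matters most.
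3. Add plates with 10⁴ and 10⁵ spores to locate the control's switch.
4. Incubate at 28 °C and cut plugs from similarly covered areas at 72 hours, adding 48 and 96 hours for unfamiliar strains.
5. Weigh dried mycelium from parallel cellophane cultures, because ATP drain can increase growth.
6. Select a density and time giving reproducible growth and small control zones, then repeat independently. If the control is already strong, plate fewer spores or sample sooner.
7. Estimate b from an extract dilution series and calculate the ratio, assuming similar active compounds.
8. Before accepting a negative, compare mycelium and agar extracts on one LC-MS instrument.

Evidence for the density effect is thin and laboratories report mixed results, so let your own density series decide whether 10³ suits your strains.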